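Two fluorescence peaks let sensor bacteria report damage to their membranes. Add acidic, lactate-rich culture fluid and both peaks can vanish, for unknown reasons, so the fluid is neutralized first. More generally, whatever arrives with a sample can disable the system meant to examine it.

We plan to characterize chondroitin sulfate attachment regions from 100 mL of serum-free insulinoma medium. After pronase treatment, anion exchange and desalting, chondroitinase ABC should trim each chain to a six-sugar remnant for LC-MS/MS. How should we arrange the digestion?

The enzyme will receive everything collected alongside its substrate, and such companions can hinder a reaction. The cases match in pattern, though not necessarily in mechanism.

| Part | Sensor assay | Digest |
|---|---|---|
| Vulnerable component | Fluorescent bacteria | Chondroitinase |
| Companion | Acid and lactate | Nucleic acids |
| Error | False hits or misses | Missed attachment regions |

Nucleic acids co-purify on anion exchange and inhibit chondroitinase ABC. Even overnight, octasaccharides can predominate, escaping a hexasaccharide search.

Treat the desalted material with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Heat-inactivate, remove the fragments by ultrafiltration, and then add chondroitinase. Search for longer remnants too, adding 379.1115 Da per disaccharide, especially if nuclease was omitted.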